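What else could move your needle? In Vibrio without efflux pumps, a gene used as an iron starvation alarm becomes more active. Other iron alarms stay quiet, because this one is also wired to envelope stress, which the mutation provokes.

In soil fed with sugar, carbon dioxide from old organic matter can drop while nitrogen release rises. Perhaps the microbes have changed fuel and carried on decomposing. Both treatments appear to act on the gauge itself. Try that thought on a mouse experiment.

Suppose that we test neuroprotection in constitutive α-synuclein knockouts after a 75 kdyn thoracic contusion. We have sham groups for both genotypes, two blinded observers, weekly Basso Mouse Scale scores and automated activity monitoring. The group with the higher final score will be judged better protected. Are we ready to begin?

Again we have an indirect gauge, and anything feeding it can imitate the effect we seek. Walking replaces the gene and the gas, and its second input is probably dopamine. Injured knockouts can score two points lower while sparing more axons, so we would pick the wrong winner. Activity stays normal, and shams cannot show a weakness that only injury reveals.

Before beginning, add a test that supplies the drive. At one and two weeks, rate both genotypes before and 15 minutes after the D1/D5 agonist SKF-81297, given intraperitoneally at 1 mg/kg. If knockouts alone briefly step better without becoming more active, suspect underdriven circuits, and let axon counts decide protection.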